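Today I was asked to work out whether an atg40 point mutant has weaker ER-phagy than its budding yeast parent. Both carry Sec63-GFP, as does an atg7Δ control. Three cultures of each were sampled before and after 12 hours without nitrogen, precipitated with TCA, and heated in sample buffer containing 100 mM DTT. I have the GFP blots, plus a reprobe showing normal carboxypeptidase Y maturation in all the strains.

Can I read free GFP as a measure of delivery here? That fails when samples differ in vacuolar proteolysis. Treating living cells with DTT can inhibit the proteases, for instance, making it look like a poorer inducer than starvation even when it isn't.

Here, though, the DTT was in the sample buffer. The cells were already dead, and TCA had stopped any cleavage. Every strain experienced the same starvation, and normal carboxypeptidase Y maturation gives me no reason to suspect a protease defect. The standard analysis fits.

I'll use unsaturated exposures, subtract local background, and calculate free GFP / (free GFP + full-length Sec63-GFP) for each lane. Then I'll subtract each culture's prestarvation value and compare the increases between mutant and parent, showing all three replicates and the uncertainty in the difference. The atg7Δ lanes should show little or no increase if the processing is autophagic.

If the mutant's increase is reproducibly smaller, I'll report reduced starvation-induced ER-phagy. The blots I have are enough for this job.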